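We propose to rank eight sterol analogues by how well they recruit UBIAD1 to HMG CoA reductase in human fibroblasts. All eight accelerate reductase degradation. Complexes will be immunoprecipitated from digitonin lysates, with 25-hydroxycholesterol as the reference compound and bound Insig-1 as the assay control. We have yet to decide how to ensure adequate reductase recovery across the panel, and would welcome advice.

Review. The open decision matters because the obvious solution is to put a protective agent on all the cultures. Cells are not passive towards such additions, and the ranking would then describe treated cells, however sound the controls appeared. Microbiologists meet this with a signalling sensor that performs well in culture but can disrupt its bacterial carrier's aggregation inside squid.

Your equivalent would be MG-132. An hour at 10 µM preserves reductase and brings down more Insig-1, but can bring down less UBIAD1. The support is slim, and displacement by isoprenoids from the stabilised enzyme is only a possible explanation. Still, your control could improve while your actual readout shrank, and useful analogues might be scored inactive.

I recommend securing recovery through short exposure, with no proteasome inhibitor. Deplete for 16 hours in 10% lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate. Treat for 45 minutes in that medium, using the reference at 1 µg/ml, and pool more dishes where bait is low. Require the reference to increase both partners, then rank by UBIAD1 per precipitated reductase. Any analogue scored negative only under inhibition should be reassayed with and without MG-132 in the same run.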